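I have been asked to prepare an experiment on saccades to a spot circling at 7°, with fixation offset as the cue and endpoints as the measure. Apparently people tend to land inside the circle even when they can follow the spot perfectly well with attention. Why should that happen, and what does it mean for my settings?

An endpoint is the product of seeing the spot, planning a movement and carrying it out. The shortfall probably arises in planning or execution, though a smeared position signal remains possible, so I mustn't equate landing with perception. It grows with speed, apparently linear speed, and starts well below the tracking limit. I'll therefore pilot around 20°/s, which is 20/(2π × 7), or 0.45 rev/s, and check amplitude against interleaved stationary trials. Because that limit guards only amplitude, I'll examine direction on its own.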